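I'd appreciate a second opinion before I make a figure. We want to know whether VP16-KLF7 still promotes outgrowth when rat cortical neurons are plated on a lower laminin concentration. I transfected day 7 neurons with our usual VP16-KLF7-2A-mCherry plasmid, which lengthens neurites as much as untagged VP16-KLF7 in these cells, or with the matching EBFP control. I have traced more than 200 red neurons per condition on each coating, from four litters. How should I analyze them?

A quick test pooling all the neurons would overstate your certainty, because cells from one preparation are not independent. You have four biological replicates, and the analysis should reflect that.

Your labeling is fine. A linked reporter causes trouble when it weakens the protein being tested. That can happen with KLF6-2A-mCherry, which is why KLF6 is best expressed untagged alongside a separate reporter plasmid. You are using VP16-KLF7 itself, however, and your exact construct matches the untagged version in these cells. Keep the plasmid and use the tracings you have.

Calculate a mean length for every combination of litter, construct, and coating. On the lower laminin concentration, subtract each litter's control mean from its VP16-KLF7 mean. Report the average difference and its 95% confidence interval, with a paired t test if you want a P value. To ask whether the benefit depends on the coating, compare those differences with the corresponding ones on your usual laminin, again paired by litter. Show all four litters in the figure, and read the outcome as you normally would.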